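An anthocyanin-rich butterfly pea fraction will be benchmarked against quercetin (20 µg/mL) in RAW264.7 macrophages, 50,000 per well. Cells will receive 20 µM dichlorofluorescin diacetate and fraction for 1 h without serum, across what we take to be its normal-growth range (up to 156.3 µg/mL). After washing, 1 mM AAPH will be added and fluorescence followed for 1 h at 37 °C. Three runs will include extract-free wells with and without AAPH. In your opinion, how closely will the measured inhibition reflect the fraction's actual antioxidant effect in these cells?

The measured inhibition should be a good reflection of how well the fraction suppresses AAPH-driven oxidation in these cells.

Dead or detached macrophages would retain less probe and could mimic protection, but that would require substantial damage within about two hours, at doses understood to permit normal growth. Omitting serum can raise the free polyphenol concentration, yet one hour of exposure followed by washing is mild treatment. Toxicity is therefore unlikely to explain a fall in fluorescence.

Washing also removes most extracellular pigment before AAPH arrives, limiting both radical scavenging in the medium and optical interference. The remaining effect should come mainly from material taken up by the cells or associated with their membranes.

Subtract the signal from wells without AAPH, integrate each curve over the hour, and calculate inhibition as 100 × (1 − treated area/AAPH-only area). Report the mean and spread of the three runs at each dose, alongside quercetin. A reproducible, dose-dependent reduction can reasonably be read as cellular antioxidant activity against this peroxyl radical challenge.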